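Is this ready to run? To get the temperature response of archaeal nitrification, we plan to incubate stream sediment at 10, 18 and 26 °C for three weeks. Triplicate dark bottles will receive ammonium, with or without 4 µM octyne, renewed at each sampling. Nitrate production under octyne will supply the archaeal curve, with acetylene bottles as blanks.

Your curve depends on one contributor being switched off, yet nothing measures how far off it is. A fraction of a strong source can outweigh a weak one. Yeast that secrete a protein heavily can stain fully for it without their inducer, probably because slight expression accumulates and saturates the stain.

Your strong source may be bacteria, so the archaeal rates could read high and follow bacterial temperature preferences.

Renewing octyne doesn't ensure that sediment bacteria stop, and clean acetylene blanks won't tell you. Before running, add no-ammonium bottles and initial and final qPCR for both groups' amoA genes. If bacteria multiply while nitrate accumulates under octyne, fit the treatments together to estimate their remaining activity at each temperature before drawing an archaeal curve.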